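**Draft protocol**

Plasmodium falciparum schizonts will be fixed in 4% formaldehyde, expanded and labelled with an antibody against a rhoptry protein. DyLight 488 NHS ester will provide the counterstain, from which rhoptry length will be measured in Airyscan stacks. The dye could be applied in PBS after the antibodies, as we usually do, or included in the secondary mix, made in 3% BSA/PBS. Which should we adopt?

**Comments**

Whenever structures are measured from a general stain, its diluent may decide what is visible. With this dye, BSA brings out red cell, parasite and nuclear membranes, by an unknown mechanism, and those outlines can be subtracted from DAPI to separate nuclei. Leaving BSA out sacrifices that contrast.

The loss matters only if you need boundaries, however. You are measuring rhoptries, which are among the protein-dense structures that plain PBS emphasises, so your usual method is the right one.

1. Complete the antibody labelling and wash.
2. Apply the dye at 10 µg/mL in plain PBS for 2.5 hours in the dark.
3. Wash three times for 10 minutes, and re-expand in water.
4. Image the rhoptries, and divide their lengths by the measured expansion factor.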